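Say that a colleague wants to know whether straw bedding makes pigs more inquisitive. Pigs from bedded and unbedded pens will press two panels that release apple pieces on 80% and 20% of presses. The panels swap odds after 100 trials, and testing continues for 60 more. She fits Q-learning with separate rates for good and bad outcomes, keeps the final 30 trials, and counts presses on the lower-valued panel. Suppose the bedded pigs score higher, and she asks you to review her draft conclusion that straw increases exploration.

The conclusion goes beyond what the score measures. After the fitted values cross, the lower-valued panel is the one the pig spent training learning to press. Every return counts, whether it comes from curiosity, habit, noise or slow relearning. Neither the late window nor the two learning rates removes that ambiguity. In a basal ganglia model, habit still favours the old option dozens of trials on, and giving it more influence raises the score. She should check for this in her pigs as follows.

1. Calculate the bedding difference in lower-value presses on the pre-swap plateau, where habit and value agree, and again late after the swap. Similar rises favour general randomness and should be reported that way. A rise only afterwards, in runs on the old panel, means fitting both habit and slow relearning. With unclear results or too few trials, give both habit and exploration interpretations.

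2. Try a choice trace as the first remedy, bearing in mind that it and the preceding check are still unproven. Update the pressed panel's value by Q ← Q + α(r − Q), where r is the reward, keeping separate α for positive and negative errors. Start both traces at zero and update each by H ← H + η(c − H), where c is 1 for the pressed panel and 0 for the other.

3. Fit P(old) = logistic(βΔQ + κΔH), with each difference taken as old minus new. Estimate η so that the trace can change slowly.

4. Compare models that let bedding alter habit weight κ, value sensitivity β or learning rate α. A lower β means more random pressing.

5. Simulate pigs differing only in habit, only in randomness or only in learning rate. Put them through her entire procedure, including the trial selection, to see whether they would all be called explorers.

Unless the analysis distinguishes those simulated animals, the draft should say that bedded pigs have a higher "lower-value choice rate" and set out the competing explanations.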